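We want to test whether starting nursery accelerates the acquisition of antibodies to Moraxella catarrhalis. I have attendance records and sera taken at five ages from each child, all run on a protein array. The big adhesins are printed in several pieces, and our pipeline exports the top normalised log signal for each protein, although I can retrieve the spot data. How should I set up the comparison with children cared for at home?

Pieces of one protein can follow different courses, with one high from the outset while responses to the rest are still developing. Your export would track the high piece alone, so both groups could look flat even if nursery mattered. That piece would also lead at every visit, making the score seem dependable.

Retrieve the spot data before fitting anything. Within each child, correlate every pair of a protein's pieces across the five ages, and average over pairs and children. Look hardest at bright proteins whose pieces agree no better than those of unreactive proteins. Plot their pieces by age and see whether raw intensities approach the scanner's limit. It isn't known how widespread this behaviour is, so let those plots decide.

If a steady leader conceals movement, sum all the log signals, the leader's too, and divide by the number of pieces. Use identical pieces for every age and both groups. Then test the age-by-nursery interaction, allowing for repeated measurements on each child. Averaging still dampens change, so for nearly flat proteins, also report the leader and the other pieces separately.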